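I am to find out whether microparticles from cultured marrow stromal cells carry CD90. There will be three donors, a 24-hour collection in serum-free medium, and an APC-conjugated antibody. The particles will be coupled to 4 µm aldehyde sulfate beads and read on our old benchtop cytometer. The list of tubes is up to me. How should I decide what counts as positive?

Anyone would doubt that this cytometer can see such small particles, but it only has to find the beads that carry them.

The harder matter is that I'll be inferring a molecule from the amount of probe left on a surface. Some probe stays for reasons unrelated to its target, and how much depends on both that particular probe and that particular surface. A blank that changes either one can come out too low.

An isotype changes the antibody, and an empty bead leaves out the membrane. Anti-CD90 can rise above both on particles with no CD90 at all, so I could report the antigen in all three donors and be wrong each time.

I therefore need the same antibody on microparticles from antigen-negative cells. I'll pick two lines, confirm that they lack CD90, and make several preparations exactly as for the stromal cells. Equal amounts of particles get one concentration of the filtered, titrated conjugate. CD41 on platelet particles will be my positive control.

Latex is a separate source of background, and reports differ on whether blocking cures it. Each antibody therefore goes on particle-free beads blocked with glycine plus 5% bovine serum albumin. Should they still stain, I'll try labelling and washing the particles before coupling. CD90 can mislead even then, so the negative particles stay on the list. A positive will mean that stromal particles consistently exceed them by more than the negative preparations differ among themselves.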